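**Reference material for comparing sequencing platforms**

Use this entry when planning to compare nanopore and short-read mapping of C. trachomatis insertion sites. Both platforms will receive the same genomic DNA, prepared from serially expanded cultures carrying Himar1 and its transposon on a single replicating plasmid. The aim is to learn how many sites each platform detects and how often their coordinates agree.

1. **Choose E137K, keeping Q131 wild type.** The comparison needs a culture that lives long enough to supply DNA. C9 looks like the route to more sites, but in one strain at least, its uninduced transformants die off over about four to six passages under selection. E137K transformants expand and deliver insertions.
2. **Express it from the tet promoter with riboswitch A.** This is a working combination for E137K, though it does not rescue C9.
3. **Rehearse the full expansion without inducer.** Count inclusions from a few independent lines and a healthy empty-vector control at each passage, since early growth can mislead. Select on the backbone marker to follow plasmid carriers. If only the control thrives, retest with a weaker transposase.
4. **Induce at 24 hours post-infection.** Add 2 mM theophylline and 10 ng/ml anhydrotetracycline. Check for more distinct chromosomal junctions than in an untreated culture, because unmoved transposons also generate reads.
5. **Divide one extraction.** Separate cultures contain different insertions, so send both platforms aliquots from the same verified E137K pool.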